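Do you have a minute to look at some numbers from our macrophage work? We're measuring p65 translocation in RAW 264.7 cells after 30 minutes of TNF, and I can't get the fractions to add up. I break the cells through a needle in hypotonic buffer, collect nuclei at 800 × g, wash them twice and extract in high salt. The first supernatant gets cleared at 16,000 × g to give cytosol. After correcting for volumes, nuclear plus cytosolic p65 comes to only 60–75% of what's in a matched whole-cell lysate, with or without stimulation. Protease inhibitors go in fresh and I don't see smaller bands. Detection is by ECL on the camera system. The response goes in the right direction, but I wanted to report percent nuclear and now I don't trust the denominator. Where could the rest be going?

My best bet is that the missing p65 is in the fractions you discard. In order of likelihood, I'd check these:

1. The nuclear washes carry off trapped cytosol and p65 leaking from nuclei. Keep them small, and count the first with the cytosol if it is free of nuclear markers.
2. The pellet left after high salt can retain p65. Extract in about 420 mM final NaCl for 30 minutes with mixing, or sonicate the nuclei directly in SDS buffer.
3. The 16,000 × g pellet contains membranes and nuclear fragments that can carry p65. Skip that spin or count the pellet.

To tell them apart, run one prep keeping everything. Take the whole-cell reference from the same homogenate before spinning, dissolve both pellets in SDS, and load equal cell equivalents. Probe for p65, tubulin and histone H3. If tubulin is also short in your usual two fractions, you're losing cytosol.

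Include 25, 50 and 100% loads of the reference on that blot, because ECL can be nonlinear even without saturated pixels. If the sum still falls short, load less or switch to fluorescent detection.

For percent nuclear, divide total nuclear p65, including the residual pellet, by the sum of all fractions, and report recovery alongside. If leakage proves substantial, use immunofluorescence to quantify translocation.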